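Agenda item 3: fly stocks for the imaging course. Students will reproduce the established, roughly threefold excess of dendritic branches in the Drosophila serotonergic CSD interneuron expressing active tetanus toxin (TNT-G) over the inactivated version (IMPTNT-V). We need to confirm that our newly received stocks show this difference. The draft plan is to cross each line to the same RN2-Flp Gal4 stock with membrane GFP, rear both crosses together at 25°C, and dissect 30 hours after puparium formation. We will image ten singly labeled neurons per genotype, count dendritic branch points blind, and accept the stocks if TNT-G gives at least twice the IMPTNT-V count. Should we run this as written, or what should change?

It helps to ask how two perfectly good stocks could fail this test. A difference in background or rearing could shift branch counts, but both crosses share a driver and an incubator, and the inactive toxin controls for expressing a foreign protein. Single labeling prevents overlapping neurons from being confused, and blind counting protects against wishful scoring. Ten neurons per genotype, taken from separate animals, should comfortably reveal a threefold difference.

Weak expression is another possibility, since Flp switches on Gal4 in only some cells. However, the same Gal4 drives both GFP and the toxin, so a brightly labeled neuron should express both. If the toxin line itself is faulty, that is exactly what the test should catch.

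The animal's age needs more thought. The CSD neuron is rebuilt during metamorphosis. What if the dissection fell at a moment when rebuilding had erased the difference? That does happen early on, when the larval branches have just been pruned. First principles cannot date its return, but limited experimental evidence suggests a time: by 30 hours after puparium formation the dendrites are regrowing, and those expressing active toxin typically have about three times the branches. The draft therefore samples a suitable stage, and the comparison itself is the check on that.

One last way to fail would be an inactive toxin that retained a trace of activity and narrowed the gap. However, the threefold figure is already measured against IMPTNT-V, whatever small effect that line has. We only need to reproduce the same contrast, and a twofold pass mark leaves a fair margin for sampling variation. Neither a different control nor a third genotype would help us judge these stocks.

Go ahead as written. Rear the two crosses together, dissect at 30 hours, count ten singly labeled neurons per genotype blind, and accept at twofold or more. The risk of rejecting good stocks looks small.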